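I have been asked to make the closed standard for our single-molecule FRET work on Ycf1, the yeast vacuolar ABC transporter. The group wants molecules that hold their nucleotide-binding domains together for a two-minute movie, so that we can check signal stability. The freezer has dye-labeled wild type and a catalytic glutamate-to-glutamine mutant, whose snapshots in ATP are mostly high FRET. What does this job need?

I need persistence, and snapshots only show abundance. Without hydrolysis, the domains can still simply separate. This mutation holds TmrAB shut for tens of minutes, yet bovine MRP1 reopens in about half a minute with or without it. Vanadate can also fail, leaving some transporters mostly open.

I will therefore measure closed occupancy and dwell time for the mutant, wild type with 1 mM orthovanadate, and untrapped wild type, all in 5 mM Mg-ATP and saturating substrate. My standard must clearly outlast the untrapped protein. Keeping half closed throughout requires a bleaching-corrected lifetime above 120/ln 2, or about 175 seconds.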